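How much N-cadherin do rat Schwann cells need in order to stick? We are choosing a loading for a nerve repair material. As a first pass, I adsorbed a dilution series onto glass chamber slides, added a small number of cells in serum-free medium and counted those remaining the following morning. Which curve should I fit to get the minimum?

Best answer: Hold off fitting. Cells can attach to glass overnight without serum, apparently using their own deposited proteins, so your counts may hide the N-cadherin requirement.

Use gold nanodot slides passivated with polyethylene glycol (PEG). Tether N-cadherin facing outward, joining a membrane-proximal His tag to nickel-charged thiol-nitrilotriacetic acid on the gold. Widen the known dot spacing until attachment fails, which brackets your minimum.

Support comes from another culture system, and experience elsewhere varies. Check whether your cells attach to plain glass, and require PEG-only slides to stay empty throughout.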